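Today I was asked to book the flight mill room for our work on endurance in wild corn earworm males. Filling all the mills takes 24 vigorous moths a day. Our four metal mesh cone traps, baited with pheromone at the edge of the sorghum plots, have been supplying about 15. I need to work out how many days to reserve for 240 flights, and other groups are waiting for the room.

Simple division says sixteen days, but that builds a weak trap into the schedule. Dull mesh barely stands out from sorghum, and males seem to home in on brightness as well as pheromone.

I should put white cheesecloth around both the cone and the collector, fastened separately, with the entrance and funnel left open. Yellow would also do. I will keep the weave and layers uniform and change the fabric as it darkens.

A gain of roughly half would nearly fill the mills and cut the booking to about eleven days. The benefit is poorly predictable, though, and a severalfold jump would be luck.

So I will cover two traps now, match each with an uncovered partner carrying the same lure, and trade their places every evening. I will compare raw catches and each trap's fraction of its pair's nightly total, and check that the moths survive and fly. If the cloth helps, I will cover all four. The booking will then be 240 divided by their actual daily supply of usable males, with a minimum of ten days.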